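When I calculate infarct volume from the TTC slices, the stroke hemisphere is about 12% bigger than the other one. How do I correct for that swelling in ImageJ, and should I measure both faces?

Use the indirect (Swanson) method, and yes, measure both faces. For each face, corrected infarct area is the contralateral hemisphere area minus the surviving, red-stained area of the stroke hemisphere. This keeps the swollen infarct itself out of the calculation, and 12% swelling is quite ordinary.

In ImageJ, calibrate against a ruler in the photograph with Analyze > Set Scale. Trace the contralateral hemisphere, stroke hemisphere and pale infarct, pressing T to add each to the ROI Manager, then click Measure. Surviving area is the stroke hemisphere minus the infarct. Average the corrected areas from the two faces, multiply by slice thickness, usually 2 mm in rats, and sum across slices. Both faces are worth having because the lesion can change considerably within one slice.

For example, with hemispheres of 50 and 56 mm² and an infarct of 20 mm², surviving tissue is 36 mm² and the corrected infarct is 14 mm². If the surviving tissue is swollen too, this underestimates the lesion. The usual alternative multiplies the infarct by the contralateral to ipsilateral ratio, assuming uniform swelling, and gives 17.9 mm² here. Choose one method for every animal.

Report corrected volume in mm³ and as a percentage of the contralateral hemisphere, with swelling listed separately. Trace blind, save the ROIs, and take care not to count normally pale white matter as infarct.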